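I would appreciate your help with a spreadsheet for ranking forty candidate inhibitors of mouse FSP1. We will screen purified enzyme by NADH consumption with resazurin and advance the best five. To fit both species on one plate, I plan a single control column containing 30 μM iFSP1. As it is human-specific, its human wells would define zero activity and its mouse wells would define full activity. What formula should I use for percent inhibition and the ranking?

Your mouse control wells will be substantially inhibited, so they cannot define full activity. In this assay iFSP1 inhibits purified mouse FSP1 with an IC50 near 13 μM, versus 0.3 μM for human. Dividing by that depressed rate would understate your inhibitors and make inactive compounds look like activators.

Give each species its own 0.1% DMSO wells, and match the solvent elsewhere. Take the slope of the first 10 readings at 340 nm after adding resazurin, then calculate percent inhibition as 100 × (1 − compound slope / DMSO slope) for the same enzyme.

Before screening, run an iFSP1 dilution series against verified protein of each species under your screening conditions. Fit the normalized rates against log dose across three independent runs. Those curves tell you what the iFSP1 column should read, so that you do not discard a sound plate or mouse lot for being inhibited.

Accept plates whose iFSP1 wells agree with those curves, rank the candidates against the mouse DMSO wells, and advance the top five.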